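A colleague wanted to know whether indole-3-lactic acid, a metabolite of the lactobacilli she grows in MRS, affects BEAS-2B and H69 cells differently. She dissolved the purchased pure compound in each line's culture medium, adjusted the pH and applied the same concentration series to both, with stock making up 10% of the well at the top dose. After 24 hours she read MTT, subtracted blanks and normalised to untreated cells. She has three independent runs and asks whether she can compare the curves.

Her approach is sound. The time to worry about a 10% addition is when it consists of spent MRS. That broth can depress the BEAS-2B signal by half at only a few percent, while H69 is much more tolerant, so an apparent difference in sensitivity to bacterial products can come from the broth. Such samples have to be compared at doses where both lines tolerate it.

Her stock, however, was pure compound dissolved in the cells' own medium. Nothing from her bacterial cultures entered the wells, and the 10% describes only how she made the dilution. Cells in plain medium are therefore the correct vehicle control, and an MRS dilution series would tell her nothing about these plates.

She should keep her calculation, 100 × (treated − blank)/(untreated − blank), and plot it against molar concentration for each line. She can then compare the curves across the full range, treating each independent run as one replicate. If both cross 50%, she should report IC50 values with confidence intervals. Otherwise, she should report viability at the tested concentrations.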